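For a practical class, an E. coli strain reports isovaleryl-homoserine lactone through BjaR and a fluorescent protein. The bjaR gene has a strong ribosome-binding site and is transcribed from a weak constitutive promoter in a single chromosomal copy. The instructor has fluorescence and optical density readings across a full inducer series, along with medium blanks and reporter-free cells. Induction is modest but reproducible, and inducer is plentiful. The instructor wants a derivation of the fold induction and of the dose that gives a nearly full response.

Modest induction can reflect a large activator surplus when a strong promoter on a high-copy plasmid supplies the protein. In that case, cutting translation about a hundredfold can lower leak and raise output. Here, one gene copy is weakly transcribed, so the source of that surplus is absent, and weaker translation could simply cost signal. Keep the strong ribosome-binding site and analyze the curve as usual.

1. Each reading combines light from the medium, the cells and the reporter. Subtract the medium blanks from fluorescence and optical density, divide the first by the second, and subtract the same quantity for reporter-free cells. The remainder, S, is reporter signal per unit of biomass.

2. Inducer shifts BjaR toward its active state until the response saturates. Describe the fraction of the response reached at concentration c by f = c^h/(EC50^h + c^h), where EC50 is the midpoint and h is an empirical steepness.

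3. The promoter gives a baseline b without inducer and a plateau a at saturation. Inducer adds the fraction f of the gap between them, so S = b + (a − b)f. Fit all four parameters to the replicate readings, checking that the highest doses level off and that the residuals show no trend.

4. Dividing by the uninduced signal gives the fold induction, S(c)/b, which approaches a/b at saturation. Report a and b as well. Confirm that uninduced cells are measurably brighter than reporter-free cells, because a denominator near zero makes the ratio unreliable.

5. Rearranging the expression for f gives f/(1 − f) = (c/EC50)^h. For 95% of the response, the left side equals 19, so c = EC50 × 19^(1/h). When h is 1, this is nineteen times EC50.

The class can use the existing strain at or above that dose.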